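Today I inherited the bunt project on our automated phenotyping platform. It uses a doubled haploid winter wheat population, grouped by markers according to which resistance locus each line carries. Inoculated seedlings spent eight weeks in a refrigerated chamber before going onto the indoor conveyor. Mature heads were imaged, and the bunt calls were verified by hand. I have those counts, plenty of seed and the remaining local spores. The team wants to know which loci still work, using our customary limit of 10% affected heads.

The counts may be perfectly accurate and still give the wrong verdict. Our limit is a field rule, whereas these plants had long, unbroken cold and then an indoor life. That treatment can raise infection enough to condemn useful resistance, or hide a locus that matters outside. Normal-looking parents would not reassure me, since the extremes move little. Even a good correlation with field scores would leave room for many lines to cross 10%.

Here is what I need to do.

1. I will take lines representing each locus singly, the differential set, and resistant and susceptible checks, and coat their seed with the remaining spores at about 0.75 g per 100 g.
2. I will drill them outside in autumn when the soil is 5–10 °C, in two or more randomized blocks with around 140 plants per plot, and repeat the following year.
3. I will compute 100 × bunted heads / total heads, with one bunted spikelet enough to count a head. If the susceptible check is under about 50%, I will distrust that season's passes.
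4. I will declare a locus overcome when its carriers repeatedly exceed 10% outdoors, and retain it when they stay at or below that.
5. I will settle close or inconsistent results with more field plots. Our pooled spores might conceal a rare virulent race, but another conveyor run could not distinguish that from an environmental effect.
6. I will mark loci that fail only on the platform as possibly environment-sensitive and recommend combining them with other effective genes. Indoor failures in lines that cannot survive our winter will remain unresolved.

The platform can still rank lines roughly and reveal strong resistance. Evidence for the indoor bias is limited, and cold has not been isolated as its cause. Before we let the platform reject anything, I will run all the differentials through it with the same spores and compare individual verdicts with the field. One adjustment factor will not suit every gene, and my conclusions will cover only this inoculum.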